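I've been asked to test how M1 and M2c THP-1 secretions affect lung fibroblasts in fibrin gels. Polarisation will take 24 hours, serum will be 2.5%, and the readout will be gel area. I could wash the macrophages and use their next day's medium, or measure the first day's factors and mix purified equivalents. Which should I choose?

Washing first means that I'd sample well after the trigger, and a disturbance can settle in the meantime. Rat cortex can regain normal serotonin months after a local lesion, probably by regrowth, so that a late assay hides real damage.

Here the passing disturbance is M1 release of TNF-α, IL-1β and IL-18. Washing removes it and can erase subset differences in collagen compaction. In fibrin I can only suspect the same false equivalence, so I'll include late medium as a comparison.

I'll choose the purified mixtures. That means assaying 0–24 hour medium from three batches and matching its mean secreted concentrations, without the polarising agents, which could affect gels directly. Before interpreting anything, I'll supplement each mixture with day-old agents and see whether it reproduces the early medium's effect.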